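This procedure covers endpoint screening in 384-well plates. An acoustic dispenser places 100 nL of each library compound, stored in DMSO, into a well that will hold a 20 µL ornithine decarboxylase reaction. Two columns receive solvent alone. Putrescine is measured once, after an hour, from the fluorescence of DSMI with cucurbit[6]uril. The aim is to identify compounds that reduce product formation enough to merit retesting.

Screens usually add reporter to the reaction well and rely on vehicle columns, but here that sacrifices about 90% of the signal. The transfer gives 0.5% DMSO, which drives DSMI out of cucurbit[6]uril in samples and controls alike.

1. Titrate DMSO against free dye and the complex, with and without saturating putrescine. The guide limit of 0.005% is not widely validated, so establish yours.
2. Incubate without reporter, because detection needs its own low-solvent plate.
3. Divide the reaction's DMSO percentage by the limit to obtain the minimum dilution. For 100-fold, transfer 0.5 µL into 49.5 µL of reporter and read promptly. This is the step that restores the window.
4. Include putrescine standards with matched substrate and solvent, because product is diluted too. If sensitivity is inadequate, consider derivatisation with the fluorogenic reagent DAB, after checking its solvent tolerance.
5. Compare enzyme-free vehicle and solvent-free wells before and after a putrescine spike, because agreement shows that the reporter works.
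6. Test compounds without enzyme before scoring bright wells as hits, since compounds that bind the host can conceal their own inhibition.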